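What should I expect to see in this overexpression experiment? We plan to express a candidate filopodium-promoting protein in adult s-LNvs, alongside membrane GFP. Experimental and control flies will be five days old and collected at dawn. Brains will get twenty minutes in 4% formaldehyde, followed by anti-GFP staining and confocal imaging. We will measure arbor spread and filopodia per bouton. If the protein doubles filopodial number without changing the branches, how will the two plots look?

You are taking two measurements, one coarse and one very fine, from the same processed tissue. Processing need not treat those scales equally. It can retain the large framework and erase the slender details, so a believable coarse measurement gives no assurance about the fine one.

Your spread plot should be trustworthy and show the two groups alike. Your filopodia plot will sit too low, and the doubling may be reduced or invisible. I cannot predict the ratio, because the groups need not lose the same fraction. With two tidy, negative plots, you could easily abandon a protein that does exactly what you hoped.

The particular trouble is that s-LNv boutons have abundant thin filopodia in life, which are lost when the brain is fixed. They are probably too poorly stabilised to persist. Anti-GFP will not restore them, and I would not count on a quicker or stronger fix.

Keep the stained brains for spread, and count filopodia in a separate, unfixed set. Dissect each brain in physiological saline, immobilise it posterior side towards a high-aperture water objective, and collect native GFP at low laser power within roughly 15 minutes. Alternate genotypes in the same dawn window and score blind, treating each brain as one replicate. Give both groups the same reporter copy number and temperature, since these may change remodelling independently of your protein.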